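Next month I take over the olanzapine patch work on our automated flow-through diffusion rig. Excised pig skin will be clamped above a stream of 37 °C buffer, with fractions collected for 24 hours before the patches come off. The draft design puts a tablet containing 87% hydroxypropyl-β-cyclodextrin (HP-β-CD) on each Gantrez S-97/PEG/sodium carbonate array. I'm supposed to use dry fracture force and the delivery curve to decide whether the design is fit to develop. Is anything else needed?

Neither measurement tells me what comes back out of the skin. Pumping the buffer still leaves the needles sitting in wet pig skin for a day beneath the same tablet. With HP-β-CD at around 80% or above, this Gantrez recipe leaves its tips behind, despite good dry strength and clean removal under glucose. My fraction collector would never report that.

So I'll redraft the design around citric-acid-crosslinked PVA/PVP, which keeps its tips under these tablets and delivers no less olanzapine. By weight, my casting solution needs 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid in water. After drying, the arrays get three hours at 130 °C.

Should we try a different gel or reservoir later, I'll reserve about ten cells, split evenly between that reservoir and glucose tablets. At the end of the full run, I'll lift all arrays with the same motion and count absent tips and retained pieces microscopically. Only combinations with dissolved tablets and entirely unbroken needles will advance.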